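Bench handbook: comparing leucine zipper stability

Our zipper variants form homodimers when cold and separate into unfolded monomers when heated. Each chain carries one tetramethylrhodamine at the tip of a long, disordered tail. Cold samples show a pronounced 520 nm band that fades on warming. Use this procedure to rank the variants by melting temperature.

1. Read band loss as chain separation. Opening can increase dye stacking when a rigid bundle previously kept short-tethered dyes misaligned, but these tails allow free orientation, and melting removes the partner altogether.
2. Record A520 while heating slowly. Match concentrations and labeling levels, because dimer stability depends on concentration and dyes can contribute.
3. Fit cold and hot baselines to remove temperature drift, then calculate fraction melted = (Acold − A)/(Acold − Ahot).
4. Rank variants by the temperature giving 0.5. Cool and rescan, since equilibrium analysis requires reversibility.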